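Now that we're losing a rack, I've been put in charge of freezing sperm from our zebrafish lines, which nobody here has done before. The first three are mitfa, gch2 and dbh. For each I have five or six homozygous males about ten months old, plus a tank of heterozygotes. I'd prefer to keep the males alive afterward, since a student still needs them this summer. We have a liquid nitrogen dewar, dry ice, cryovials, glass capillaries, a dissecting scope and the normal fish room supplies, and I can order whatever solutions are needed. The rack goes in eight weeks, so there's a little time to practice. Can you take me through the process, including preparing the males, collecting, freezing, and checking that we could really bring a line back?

Collect by gentle squeezing, which spares the males, and use the Zebrafish International Resource Center (ZIRC) E400/RMMB method. Download its protocol for the recipes for E400 extender, RMMB cryoprotectant and SS300 thawing solution. Practice on wild types for two weeks, freeze in weeks three and four, and leave the rest for testing and repeats.

For dbh, I'd collect from heterozygotes. Adult homozygotes often die after standard tricaine. They also sometimes die around mating, possibly from stress, so minimize handling and warn the student.

1. Confirm genotypes, feed well, and separate males from females about a week ahead. Withhold food that morning.
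2. Anesthetize singly in buffered tricaine, about 160 mg/L, but use 80 mg/L from the first fish for any possible dbh homozygote. That is only a working value, so allow for slower induction and watch one recover before continuing. If he stays responsive, let him recover unsqueezed rather than raising the dose.
3. Rinse the male, set him belly up in a damp sponge, and blot the vent dry, because water activates sperm. Stroke the flanks gently with smooth forceps while collecting with a capillary. Expect around 1 µL or less. Return him straight to aerated water.
4. Expel into ice-cold E400, roughly 10 µL per good male, pooling within each line. It should look cloudy.
5. Mix one part sperm with three parts RMMB and promptly dispense 20 µL per prelabeled cryovial. Put each on top of an empty vial in a 15 mL tube, bury in powdered dry ice for 20 to 45 minutes, then transfer quickly to liquid nitrogen. Aim for at least ten vials per line.
6. To test, squeeze eggs from a wild-type female into a dry dish. Thaw a vial at 38°C for 10 to 15 seconds, add 150 µL SS300, activate with 200 µL distilled water, and immediately add to the eggs. Flood after two minutes. Include a fresh sperm control to reveal bad eggs.
7. Count fertilization at three hours, then confirm survival and carrier genotypes at five days. Fifty healthy larvae from one vial is ample.

Rest males three weeks between squeezes. If mitfa or gch2 homozygotes yield poorly, use heterozygotes there too, dissecting testes if necessary. Expect half the offspring of heterozygotes to be carriers. Keep every line until its test thaw passes, and split the vials between two dewars.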